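Grow any population under a burden, and members that escape it tend to become more common. A culture can therefore change while its label stays the same. Take hamster cells that cannot make the surface sugar heparan sulfate, used as negative controls in binding tests. Within weeks, sugar-producing cells can dominate the flask, and the control binds like normal cells. Nobody knows where they come from, but a heritable trait clearly doesn't guarantee a constant population.

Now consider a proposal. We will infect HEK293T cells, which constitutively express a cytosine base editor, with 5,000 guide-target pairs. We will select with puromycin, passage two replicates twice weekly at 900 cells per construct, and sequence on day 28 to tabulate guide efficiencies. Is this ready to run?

Once again, we're trusting an inherited trait to keep its frequency through weeks of division. Edited cells correspond to the sugarless mutants, and cells with a feeble editor to those that displace them. If editing activity slows growth, our table will understate efficiency. We could subclone the hamster cells, but cloning here would dismantle the library, so we work with timing.

In K562 cells, measured editing can decline and replicates separate from about three weeks, despite ample coverage and possibly because of toxicity. For HEK293T that is only a suspicion, but a lone day-28 sample can't test it.

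So amend the proposal. Aim provisionally for days 10, 14 and 17, and sample days 3, 6, 21 and 27 as well. Plot mean editing and replicate agreement for each. Pool reads, within each replicate, across the consecutive days where both stay high, including the late days only if they hold up.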